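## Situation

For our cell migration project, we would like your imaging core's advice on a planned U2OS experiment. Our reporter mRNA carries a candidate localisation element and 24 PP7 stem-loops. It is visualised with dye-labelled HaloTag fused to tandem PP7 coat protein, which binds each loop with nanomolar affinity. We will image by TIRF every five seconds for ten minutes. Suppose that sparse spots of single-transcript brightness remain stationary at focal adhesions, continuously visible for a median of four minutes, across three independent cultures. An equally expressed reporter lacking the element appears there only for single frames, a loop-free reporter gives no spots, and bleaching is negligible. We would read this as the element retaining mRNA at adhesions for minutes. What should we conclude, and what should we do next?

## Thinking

The observation to be explained is a single-transcript spot that stays at an adhesion for about 48 consecutive frames. Coat-protein tagging works when fluorescence follows the RNA, so the first question is whether the spot could be reporting something else.

Nanomolar binding allows individual coat proteins to exchange during a movie, which would matter if one protein carried the signal. Here there are 24 loops, and replacing their occupants leaves the same RNA visible. Free coat protein sticking to adhesions also fails as an explanation, because the loop-free reporter gives no spots.

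A succession of brief visitors could mimic one resident between five-second frames. However, the spots are sparse, stationary and of single-transcript brightness. Independent arrivals would produce gaps, positional jumps and occasional doubling, and an immediately refilled single site would be a contrived alternative.

The array itself might anchor the RNA, or the thin cytoplasm beneath an adhesion might trap any large particle within the TIRF field. Both should affect the equally expressed reporter lacking the element, which appears only for single frames.

Coat-bound arrays can also survive as decay fragments, a problem known particularly from budding yeast. Both reporters carry the same array, though, so ordinary leftover fragments would not explain the difference. A fragment that keeps the element remains conceivable, but nothing here points to one, and it would still represent element-dependent retention.

Finally, negligible bleaching means that dye loss is not setting the dwell time. The ten-minute window will truncate some long visits, which can only understate their duration and leaves the claim of minutes intact.

The proposed reading therefore holds with good confidence: the element causes this reporter to be retained at focal adhesions for minutes, reproducibly across three cultures. Whether it binds an adhesion component directly, and whether retention matters for migration, are separate questions. No further control is needed for the present claim. The next experiment is to map the responsible region with deletions in the same assay, yielding a minimal retention-defective mutant to test in the endogenous transcript during migration.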